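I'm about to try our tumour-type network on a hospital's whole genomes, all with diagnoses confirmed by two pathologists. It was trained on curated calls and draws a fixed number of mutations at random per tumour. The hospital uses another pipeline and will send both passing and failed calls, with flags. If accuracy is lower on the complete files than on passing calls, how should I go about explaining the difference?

Best answer. People will suggest wrong labels, but yours are double-checked and identical in both runs.

Notice instead that you are sampling a fixed number of items from a pool containing one pipeline's errors. Any abundant error takes places from real observations. If it also looks the same in every sample, it probably pulls predictions in a common direction, which assorted errors are less able to do.

For you, that could be one false substitution filling much of each draw. Since every false call has a position, it could distort regional density too. Blaming noise in general would hide a specific, largely removable fault.

Look for a dominant artefact first. Removing just one can win back roughly four-fifths of the lost accuracy, although that estimate is thinly supported and your share may differ.

Freeze the network and score both versions, averaging repeated draws. Within each tumour type, compare the 96-class spectra of failed, passing and training calls. Shortlist classes that are in excess across unrelated cancers, and check whether they sit in single-base repeats. Delete each candidate separately, using flags or repeat context to spare real mutations. Its share is (accuracy after removal − unfiltered accuracy) / (filtered accuracy − unfiltered accuracy). Finally, test the leader in held-out tumours, alongside a control that deletes equally many failed calls from other classes.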